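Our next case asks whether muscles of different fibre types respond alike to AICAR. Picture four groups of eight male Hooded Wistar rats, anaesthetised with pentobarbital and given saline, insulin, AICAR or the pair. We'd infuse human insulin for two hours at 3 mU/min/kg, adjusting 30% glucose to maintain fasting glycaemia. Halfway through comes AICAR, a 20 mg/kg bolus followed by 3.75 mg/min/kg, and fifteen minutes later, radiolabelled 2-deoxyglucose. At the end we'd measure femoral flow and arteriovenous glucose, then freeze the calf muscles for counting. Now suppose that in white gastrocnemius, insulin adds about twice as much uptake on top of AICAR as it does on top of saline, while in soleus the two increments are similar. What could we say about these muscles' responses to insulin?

I'm comparing insulin's increment with and without AICAR within each muscle, and the four groups supply exactly that contrast. The tracer goes in after 75 minutes of insulin and 15 of AICAR, so it samples a period when both are acting.

I first wonder whether equal infusions mean equal exposure. AICAR could alter insulin clearance, endogenous secretion or glycaemia. But a systemic change large enough to double insulin's effect in white gastrocnemius should also show in the insulin-sensitive soleus, which receives the same blood. Its unchanged increment argues against that, and I would calculate uptake using each rat's plasma glucose and tracer curve anyway.

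Could soleus simply be at its ceiling, hiding an enhancement? It would need to be nearly saturated, yet 3 mU/min/kg is a modest, submaximal infusion in rats, and AICAR generally stimulates soleus uptake only weakly. I would expect it to have room to respond.

Then I consider delivery. AICAR dilates vessels and could bring more insulin and glucose to white fibres. That could contribute substantially, and femoral flow cannot resolve perfusion of individual muscles. It would, however, be an explanation of the larger response in the living animal, and the response would still be real.

I would say that AICAR enhances insulin-stimulated glucose uptake in white gastrocnemius, where the two are more than additive, while in soleus their effects are roughly additive. The fast glycolytic and slow oxidative muscles thus respond differently under these conditions. Whether the enhancement arises from perfusion or within the fibres remains open.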